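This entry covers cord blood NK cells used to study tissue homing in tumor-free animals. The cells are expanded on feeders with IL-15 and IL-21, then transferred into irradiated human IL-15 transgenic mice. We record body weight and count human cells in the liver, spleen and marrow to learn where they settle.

Expanded NK cells stay activated after washing and can cause severe weight loss within 48 hours.

1. Wash and culture them in cytokine-free RPMI with 10% serum for the last 2–4 days, so activation subsides.
2. Verify that CD69 declines and viability holds, to show that they are quieter but healthy.
3. Wash and inject them, since host IL-15 now provides support.
4. Pilot every donor, because evidence is sparse and cord cells may differ. Follow daily weight under humane endpoints, plasma human IFN-γ and three-week persistence.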